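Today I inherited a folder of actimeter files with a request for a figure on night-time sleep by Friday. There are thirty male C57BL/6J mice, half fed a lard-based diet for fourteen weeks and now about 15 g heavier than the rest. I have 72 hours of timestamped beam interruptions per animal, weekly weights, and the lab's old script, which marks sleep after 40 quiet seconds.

What can these files support? The script's rule is reasonable for lean mice, but half of mine are obese. My instinct says it will mistake lounging for sleep and inflate the gap. The known failure goes the opposite way: it can flatten a real excess of an hour or two daily, notably at night. I could hand over a convincing false negative.

Rerunning at 20, 30 and 50 seconds won't protect me, as those fail against EEG too. Longer thresholds are untested. Nor can I treat low counts as sleepiness, because diet can move sleep without moving activity to match.

So Friday's figure will show locomotor activity, with each mouse's light and dark totals and a profile in two-hour bins. The legend will say that sleep differences cannot be determined from it.

For sleep itself, I'll request EEG/EMG, with bedding, nesting material and regular weighing to confirm normal gain. The evidence doesn't give per-animal errors, so I'll log beams alongside and compare script-minus-EEG sleep between groups in each phase.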